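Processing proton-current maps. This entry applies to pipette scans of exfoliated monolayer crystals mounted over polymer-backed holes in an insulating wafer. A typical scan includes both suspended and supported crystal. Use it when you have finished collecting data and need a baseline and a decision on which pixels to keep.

Treating all supported crystal as blank is customary, but wrinkles connected to holes can carry real proton current, probably through trapped water.

1. Image the topography after coating, because coating creates wrinkles.
2. Trace ridges to holes, including unscanned neighbours, because either can feed them.
3. Take the baseline from flat support away from ridges and rims, so that transport cannot inflate it.
4. Overlay the current, because this rarely documented route needs checking on each sample. Keep activity along connected ridges, and investigate unconnected activity for leaks or damage.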